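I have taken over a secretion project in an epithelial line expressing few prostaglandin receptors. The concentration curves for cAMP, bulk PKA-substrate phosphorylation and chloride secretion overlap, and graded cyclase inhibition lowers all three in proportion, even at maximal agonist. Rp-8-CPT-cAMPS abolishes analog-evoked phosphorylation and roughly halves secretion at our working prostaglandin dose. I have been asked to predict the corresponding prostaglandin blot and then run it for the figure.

The key step is to base my prediction directly on secretion: I expect to lose about half of the prostaglandin-evoked phosphorylation. That inference would mislead me if secretion had more reserve than the blot, as happens when a small, saturated PKA pool sustains a function while phosphorylation elsewhere declines. Here the curves overlap, and secretion falls in step with phosphorylation whenever cAMP synthesis is reduced. Secretion has no spare capacity to hide inhibition, so an ordinary confirmation blot will do.

1. I will prepare four conditions: vehicle, antagonist alone, prostaglandin alone and both together. Doses, pretreatment and stimulation time will match the secretion assay, as will the culture conditions.

2. I will include the analog with and without antagonist, to show that this batch of inhibitor works on the day.

3. I will lyse the cells quickly in cold buffer containing phosphatase inhibitors, load equal protein and probe with our usual phospho-PKA substrate antibody. A dilution series of stimulated lysate will show whether detection is linear.

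4. I will sum the signal over the same molecular weight range in every lane and normalize it to total protein. From each stimulated value I will subtract its matching basal value.

5. I will calculate inhibition as 1 − (increase over basal with antagonist)/(increase over basal without antagonist). My prediction is about 0.5. The raw lane intensity should fall by less than half, because it includes basal phosphorylation.

6. I will repeat the experiment on independent cultures and plot the individual estimates, with their uncertainty, next to the inhibition of secretion.

The prediction I am sending the group is that the antagonist lane will sit roughly midway between basal and prostaglandin alone. It applies to this line under these conditions, where we already know that the two readouts move together.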